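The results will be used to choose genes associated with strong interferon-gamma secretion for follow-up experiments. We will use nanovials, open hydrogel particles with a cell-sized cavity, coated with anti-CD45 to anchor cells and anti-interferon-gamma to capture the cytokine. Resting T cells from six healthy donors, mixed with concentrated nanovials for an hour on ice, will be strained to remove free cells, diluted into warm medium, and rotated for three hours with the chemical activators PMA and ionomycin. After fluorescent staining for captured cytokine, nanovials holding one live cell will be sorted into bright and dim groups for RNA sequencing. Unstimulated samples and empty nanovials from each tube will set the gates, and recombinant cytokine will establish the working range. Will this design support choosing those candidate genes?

Because the cavities are open, cytokine from one cell could reach another nanovial and make a weak secretor look strong. The timing works against this. The cells are resting and on ice while the particles are crowded together, so they secrete almost nothing then. Activation begins only after straining and dilution, when escaping cytokine disperses into a large, mixed volume, whereas cytokine released inside a cavity meets capture antibody at high local concentration. Any remaining transfer would also appear on the empty nanovials from the same tube, which set the gates.

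Saturation could flatten differences among the strongest secretors. However, recombinant cytokine will establish the working range, and the comparison needs only bright and dim groups, so a cell at the ceiling still falls on the correct side. Three hours is long enough for responsive T cells to release detectable interferon-gamma, and sorting for one live cell prevents doublets or dead cells from masquerading as high or low producers.

Anchoring through CD45 could in principle alter signalling, since this phosphatase regulates the kinases next to the T cell receptor. PMA and ionomycin act downstream of that step, by activating protein kinase C and raising calcium. Both groups also experience the same anchor, chilling and stimulus, so handling alone is unlikely to generate the expression differences between them.

The bright group will probably contain more memory and effector cells, and the dim group more naive cells. Some differing genes will therefore reflect cell state without controlling secretion. That would undermine a claim of causation, but these genes are still associated with strong secretion, which is the stated criterion, and follow-up experiments are where causation gets tested. Six donors, each supplying both groups, allow consistent differences to be separated from individual quirks.

The design should support choosing candidate genes associated with strong secretion under this stimulus. Confidence in that judgment is fairly high, and the experiment can proceed as planned.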